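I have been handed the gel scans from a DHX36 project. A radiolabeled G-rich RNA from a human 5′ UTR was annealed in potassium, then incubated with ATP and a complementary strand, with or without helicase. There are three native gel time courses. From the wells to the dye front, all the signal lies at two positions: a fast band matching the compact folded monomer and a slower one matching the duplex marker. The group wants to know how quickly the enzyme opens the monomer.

Can I take duplex as a measure of monomer unfolding? That goes wrong when annealing also produces an intermolecular quadruplex. Both folds give the same duplex, so the multistrand form could supply all the product while the monomer stays shut. I would then need to follow the loss of the monomer's own band as a share of the whole lane.

An intermolecular form would typically run above the duplex. These lanes contain only monomer and duplex, even at time zero, and nothing is held in the wells. The product has just one available source, so the usual calculation is right.

I will subtract background and calculate D/(D + M) for each lane, where D is duplex signal and M is monomer signal. Then I will plot that against time, with and without helicase, and fit each rising curve to c − A·exp(−kt). The group will get the mean k and its spread across replicates, next to the enzyme-free result. I will call it an apparent rate, since RNA that refolds before capture goes uncounted.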